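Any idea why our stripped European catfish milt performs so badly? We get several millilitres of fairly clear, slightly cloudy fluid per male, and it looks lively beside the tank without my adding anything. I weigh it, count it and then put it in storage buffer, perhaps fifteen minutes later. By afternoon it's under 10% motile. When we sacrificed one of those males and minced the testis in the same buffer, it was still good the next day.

It's almost certainly urine. Stripped European catfish milt is usually heavily contaminated, which explains the large, clear volume. That liveliness at the tank is the sperm using up their minute or two of swimming before they reach your buffer.

Empty the bladder as far as you can, dry the papilla and strip directly into cold buffer, at least two volumes per volume of milt. Preweigh the filled tubes, then weigh and count afterwards, correcting for dilution. Store in a shallow layer at 4°C.

Check a drop immediately. It should be still until you add water, and if it is swimming, use more buffer. Comparing it that afternoon with a portion buffered fifteen minutes late should confirm the cause. If some males remain poor, fall back on testicular sperm.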